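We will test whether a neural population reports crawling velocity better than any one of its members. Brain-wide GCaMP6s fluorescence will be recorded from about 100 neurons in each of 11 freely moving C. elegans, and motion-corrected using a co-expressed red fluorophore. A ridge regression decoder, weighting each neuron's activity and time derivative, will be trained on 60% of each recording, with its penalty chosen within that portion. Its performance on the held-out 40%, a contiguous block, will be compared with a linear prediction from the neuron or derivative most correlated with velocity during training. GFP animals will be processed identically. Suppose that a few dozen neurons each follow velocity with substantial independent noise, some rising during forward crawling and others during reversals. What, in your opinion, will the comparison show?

When many neurons carry the same signal with independent noise, a weighted sum preserves the signal while averaging down the noise. Neurons active during reversals contribute just as usefully as forward neurons, because they receive negative weights. As a rough illustration, if each of 30 neurons explains 30% of velocity variance, their ideal combination explains over 90%. Limited training data, slow indicator kinetics and drift will reduce that figure, but the margin is large.

One concern is that a linear fit could shortchange the best single neuron. A cell active only during reversals, for example, has a rectified relationship with velocity, and a curved fit might recover somewhat more from it. To erase the population advantage, however, one neuron would have to be an almost noiseless reporter whose apparent error came mostly from curvature. The stated neurons have substantial independent noise, which no transformation of a single reading can remove, and a cell that is silent during forward crawling cannot report forward speed under any fit. Nonlinearity might narrow the gap but is unlikely to close it.

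The decoder could also gain unfairly by exploiting residual motion artefacts or overfitting its roughly 200 features. Red-channel correction reduces the artefacts, and the GFP animals reveal how much prediction they can support. The ridge penalty limits overfitting, while the contiguous test block largely prevents temporally adjacent, correlated frames from inflating the score. Neither effect is likely to rival the real signal from dozens of tuned cells.

The population decoder should therefore outperform the best single neuron on held-out data in most of the 11 animals, and clearly on average, with weights of both signs spread over many cells. An occasional recording may tie or reverse because of drift or a test block with few reversals. GFP animals should decode much more poorly, supporting the conclusion that the population reports velocity better than any one recorded member.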